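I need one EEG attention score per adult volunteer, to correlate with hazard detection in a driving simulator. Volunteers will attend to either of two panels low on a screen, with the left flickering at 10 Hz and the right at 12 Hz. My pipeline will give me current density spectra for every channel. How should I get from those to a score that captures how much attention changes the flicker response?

I must locate the attention effect before averaging any channels. For each tag, I'll enter everyone's attended-minus-unattended maps into a two-tailed cluster-based permutation test covering the entire scalp.

With this arrangement, the response is strongest opposite the panel, yet the attention gain appears on the panel's own side. A score from the strongest channels, even chosen with conditions pooled, could miss the very change I want to relate to driving. I'll keep the driving results out of the selection, and average each person's difference over the region that the attention contrast supports.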